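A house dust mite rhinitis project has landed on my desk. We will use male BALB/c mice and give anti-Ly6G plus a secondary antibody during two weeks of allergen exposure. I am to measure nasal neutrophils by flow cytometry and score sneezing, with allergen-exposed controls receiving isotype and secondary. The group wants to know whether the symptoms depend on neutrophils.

The warning I know comes from first Bordetella pertussis infections in female C57BL/6 mice. There, this antibody combination suppresses nasal Siglec-F+ neutrophils more consistently than Siglec-F− ones, although results differ by laboratory. It is not established for allergy, males or BALB/c mice, so here it is something to check for. If it does occur, a total could lead me to dismiss neutrophils while some are still present.

I will keep Siglec-F out of the dump channel, tempting as it is to discard eosinophils that way. After surface staining, I will fix, permeabilise and stain Ly6G, because the injected antibody will mask the external epitope. I can then split CD11b+ Ly6G+ cells by Siglec-F, excluding those marked by intravenous anti-CD45.

Each subset gets a threshold beforehand and its own estimate at every harvest: 100 × (1 − treated mean count / matched control mean count), with a confidence interval. That will tell me how complete depletion was, though not why. Unless both intervals clear their thresholds throughout, I will not use unchanged sneezing to rule neutrophils out.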